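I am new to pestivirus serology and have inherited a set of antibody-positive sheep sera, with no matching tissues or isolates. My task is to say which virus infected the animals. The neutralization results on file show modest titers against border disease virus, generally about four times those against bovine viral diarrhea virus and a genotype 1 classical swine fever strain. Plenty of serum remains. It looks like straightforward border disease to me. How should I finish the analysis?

Two different infections could have produced that file. One is border disease virus (BDV). The other is an ovine pestivirus related to classical swine fever virus (CSFV), whose antibodies may barely recognize genotype 1 CSFV yet neutralize genotype 2 tens of times better. A single strain cannot speak for that species, and BDV may be winning only because the better match was never offered.

Start by sending the remaining serum to a laboratory licensed for CSFV. Request a genotype 1 strain such as Alfort/187 together with, preferably, two of genotype 2, such as Diepholz and Catalonia01. The same run should contain both bovine viral diarrhea viruses (BVDV-1 and BVDV-2), a reference BDV, a BDV from the animals' region and, if possible, the ovine virus. Ask for parallel titrations with true endpoints, which may lie near 1:30,000. Avoid splicing new numbers into the old table.

Next, write down each animal's best titer for each species, leaving the genotypes unaveraged. Divide first place by second place. A quotient of at least four points to the nearest virus in the panel, provided flockmates tell the same story.

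If BDV still wins with genotype 2 in the comparison, you can write probable BDV. If genotype 2 is fourfold or more above BDV and BVDV, suspect the CSFV-related virus and inform the veterinary authority so that swine fever can be ruled out. Even a genotype 2 titer above that against the ovine virus does not prove CSFV infection.

Finally, look for corroboration. A positive CSFV E2 blocking ELISA is supportive, although it cannot tell those two viruses apart, and CSFV PCR targeting the 5′ untranslated region can also confuse them. Sequencing RNA from the flock's future placentas, fetuses or weak lambs is the real check. It matters because this pattern is known only from early infection with one isolate, and its specificity has not been established.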